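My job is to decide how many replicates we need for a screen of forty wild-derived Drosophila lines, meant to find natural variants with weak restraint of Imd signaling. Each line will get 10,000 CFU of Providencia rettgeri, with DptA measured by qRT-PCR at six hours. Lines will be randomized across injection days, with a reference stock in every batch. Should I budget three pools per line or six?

Day-to-day drift would be the standard worry, but randomization and the recurring reference handle it.

Any replicate calculation assumes that the difference I want reaches the measurement. When a stimulus drives an output to its limit, differences upstream get flattened, and repetition can't recover them. This inoculum may do that to DptA, although the explanation is unconfirmed. I could pay for six pools and still label poorly restrained lines as ordinary.

The transcript therefore has to be settled first. Six hours after such an infection, even complete loss of an Imd inhibitor can be invisible in Diptericins and evident in Attacin D (AttD). Because labs' findings conflict, I'll pilot both in pirk mutants and their matched wild type, infected and unchallenged. AttD should separate the infected groups, and if it doesn't, I'll try fewer bacteria.

The pilot must use the screen's bacterium, since other stimuli can add Toll input and obscure repressors of Relish-only transcription. If AttD passes, I'll set the number of pools from its ΔCt variance and the smallest increase we care about.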